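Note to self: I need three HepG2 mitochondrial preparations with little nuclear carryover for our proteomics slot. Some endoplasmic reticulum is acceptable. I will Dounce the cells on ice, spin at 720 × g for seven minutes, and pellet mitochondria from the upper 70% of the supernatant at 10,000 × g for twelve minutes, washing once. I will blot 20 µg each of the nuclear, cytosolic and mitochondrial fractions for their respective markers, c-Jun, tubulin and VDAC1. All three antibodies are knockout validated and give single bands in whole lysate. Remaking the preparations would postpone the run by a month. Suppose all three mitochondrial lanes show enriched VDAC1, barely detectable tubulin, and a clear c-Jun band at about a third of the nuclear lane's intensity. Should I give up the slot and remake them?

With 20 µg in each lane, a band at a third of the nuclear intensity is a large signal. If c-Jun tracks bulk nuclear material and the blot is linear, about a third of my mitochondrial protein would have to be material like that in the nuclear pellet. That is hard to square with the procedure. Intact nuclei sediment readily at 720 × g in seven minutes, and leaving the bottom 30% of the supernatant keeps my pipette well away from them.

A cross-reacting antibody is unlikely, given the knockout validation and single band. Trapped cytosol is also a poor explanation, since tubulin is barely detectable and freely dissolved c-Jun should have washed away with it. VDAC1 enrichment tells me that I recovered mitochondria, although it says little about what came with them. So I believe that c-Jun really is in the pellet, attached to something.

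Does that something have to be nuclear? Antibody validation establishes which protein I am seeing, but not where it resides. c-Jun is a scarce, mobile transcription factor that can leave nuclei during homogenization, and it need not be exclusively nuclear in living cells. A pool associated with mitochondria or other membranes could give this band while adding almost nothing to the total protein. In that case, remaking the preparations would cost a month and reproduce the band.

The damaging alternative is that Douncing broke nuclei into fragments small enough to escape the first spin. That could also happen in all three preparations, and it would fill the run with histone peptides. The two explanations differ in what they predict for abundant structural proteins of the nucleus, which I can measure in a day or two.

I will keep the slot and blot the existing fractions for histone H3 and lamin B1 against a dilution series of the nuclear fraction. I expect, with moderate confidence, that both will be at a few percent of the nuclear level or less. Only substantial carryover of those markers would make me start again.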